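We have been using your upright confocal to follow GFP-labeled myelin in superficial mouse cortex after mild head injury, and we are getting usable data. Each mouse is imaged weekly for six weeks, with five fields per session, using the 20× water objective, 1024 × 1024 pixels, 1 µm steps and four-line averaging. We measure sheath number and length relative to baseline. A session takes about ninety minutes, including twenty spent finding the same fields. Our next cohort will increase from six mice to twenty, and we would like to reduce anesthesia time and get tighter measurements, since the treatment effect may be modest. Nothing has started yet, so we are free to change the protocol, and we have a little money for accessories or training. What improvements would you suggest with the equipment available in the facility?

If the facility has a two-photon, I'd use it at 920 nm from baseline onward. Head injury can destroy axons, whose sheaths can persist as bright pieces joined by dim membrane that confocal may miss, probably overstating myelin loss. The error's size is uncertain, so first image the same damaged and healthy sheaths both ways in one session. If you stay with confocal, treat damaged sheath lengths as likely lower bounds.

I'd spend the money on a rigid headplate and a holder that returns each mouse to the same position and tilt. That should cut the search to about five minutes and tighten your length measurements. Save stage coordinates relative to one vessel junction, and keep a vessel map and baseline stacks open at the microscope.

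Then I'd pilot these changes on two mice:

- Reduce averaging from four lines to two, which halves scan time, and try bidirectional scanning with the phase adjusted. Keep the faster settings if faint connections stay visible and blinded tracing gives the same answers. With quicker relocation, 45 minutes is a reasonable target.
- Keep 1024 × 1024 and 1 µm steps, aiming for roughly 0.3 to 0.4 µm pixels, but trim depths you never analyze. On the confocal, keep the pinhole near one Airy unit. Set the correction collar if there is one, and check power at the objective weekly.
- Take two baselines, at least three weeks after any window surgery. Remounting and reimaging a mouse within a day or two will show your measurement error.
- Follow the same individual sheaths in registered stacks, tracing in 3D with Fiji's SNT while blinded to treatment. Count bright pieces and their dim connections as one sheath. Score lost, new, shortened and extended sheaths separately, because totals can hide loss balanced by repair. Any training money is best spent here.
- Hold body temperature at 37°C with a feedback pad and keep anesthesia consistent, which helps both recovery and breathing motion.

For a modest effect, mouse number will probably limit your precision more than image noise. Ten per group gives 80% power only for a difference of about 1.3 standard deviations in a simple comparison, so check that against your first six mice. Choose one primary outcome, randomize treatment, balance groups across imaging days, and use a mixed model with fields nested within mice.

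Before ordering headplates, confirm that they clear both the objective and your injury device. They can alter impact mechanics, so include the injury in your pilot.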